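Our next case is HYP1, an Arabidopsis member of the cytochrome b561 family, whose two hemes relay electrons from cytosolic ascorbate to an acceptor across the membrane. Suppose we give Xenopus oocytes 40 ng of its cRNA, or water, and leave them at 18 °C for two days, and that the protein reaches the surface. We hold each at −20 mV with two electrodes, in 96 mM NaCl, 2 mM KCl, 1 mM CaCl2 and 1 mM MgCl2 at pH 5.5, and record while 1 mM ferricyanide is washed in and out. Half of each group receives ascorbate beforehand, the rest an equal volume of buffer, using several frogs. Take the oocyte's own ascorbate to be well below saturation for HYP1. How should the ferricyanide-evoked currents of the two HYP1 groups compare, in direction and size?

I start with the sign. Electrons passing from cytosolic ascorbate to external ferricyanide carry negative charge outward, which registers as inward current.

Two-electrode clamp in oocytes was established largely for channels and transporters, and it relies on enough charge crossing the membrane against a quiet background. Does a slow electron carrier qualify? With abundant surface expression I'd expect roughly tens to hundreds of nanoamperes, which is measurable. Endogenous currents would have to respond comparably to ferricyanide to confuse things. That is unlikely, and the water-injected groups and washout will reveal any contribution.

The method also assumes that the internal substrate lasts. A current of 100 nA moves about one picomole of electrons per second, while millimolar ascorbate in an oocyte amounts to roughly a nanomole, so brief applications won't exhaust it. I take the matched volumes to mean injection, which puts ascorbate on the correct side.

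Both HYP1 groups should therefore show reversible inward currents, with the ascorbate-loaded group clearly larger, because its donor supply is nearer saturation. The buffer group should retain a smaller current from endogenous ascorbate. A severalfold difference is plausible as a rough estimate, depending on the dose and HYP1's affinity, while water-injected oocytes should show little response either way.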